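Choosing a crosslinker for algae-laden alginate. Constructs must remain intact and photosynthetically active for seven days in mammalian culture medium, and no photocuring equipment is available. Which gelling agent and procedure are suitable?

Strontium chloride is a good first choice. It gels alginate without light and binds more strongly than calcium, so constructs better withstand the phosphate and sodium in culture medium.

Suspend washed algae in 2 to 3% sterile alginate, preferably a high-guluronate grade. Immerse the shaped constructs in sterile 70 mM strontium chloride for ten minutes at room temperature, extending to 15 to 20 minutes for pieces thicker than about 2 mm. Drain, immediately soak for five minutes in ammonium-free TRIS-phosphate algal medium, then transfer to culture medium. Scenedesmus moved straight from strontium into RPMI-based medium can die over several days, and a quick rinse helps little. Avoid PBS, citrate and EDTA, which weaken the gel. Culture under illumination and omit streptomycin, which inhibits chloroplast protein synthesis.

Calcium chloride at 100 mM for ten minutes is preferable when strontium could affect the readout, as in bone studies. It often lasts a week in DMEM, but is less dependable in low-calcium, high-phosphate RPMI. If edges soften, repeat the bath for two minutes at medium changes. Barium chloride at 10 to 20 mM gives very durable gels, but its toxicity makes it a fallback requiring thorough washing.

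Before the main experiment, keep a few constructs for seven days in the intended medium and at the intended temperature. Include unsoaked ones, as the soak's benefit is uncertain with other algae, media or crosslinkers. Confirm that they can be lifted intact, and measure oxygen production or Fv/Fm on days one, four and seven, since green colour can outlast photosynthesis.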